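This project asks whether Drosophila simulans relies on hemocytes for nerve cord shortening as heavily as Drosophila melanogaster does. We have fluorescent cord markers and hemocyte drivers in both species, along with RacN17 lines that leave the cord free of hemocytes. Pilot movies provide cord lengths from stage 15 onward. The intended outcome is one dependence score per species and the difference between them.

**Primary comparison.** Scores will come from embryos whose hemocytes are killed early with hid. In melanogaster, RacN17 strands collagen IV-secreting cells in the head, adding gut herniation and cord deformation and blocking condensation more than their absence does. A species difference under RacN17 could therefore reflect sensitivity to that injury.

**Validation.** We will count hemocytes in whole embryos, heads included, at stages 13–14 and later. Killing in melanogaster will be benchmarked against a hemocyte-free serpent mutant. If cells persist, we will increase expression or flag the score as a probable underestimate.

**Calculation.** Length and tail position will be sampled every few minutes, with phases compared at equivalent developmental ages. Within each species, S will be (initial length − final length)/initial length, and the score will be 1 − S(ablated)/S(sibling). We will report the difference with a bootstrap interval. Herniated, kinked or severed specimens will be counted and analyzed apart.

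**Limits.** Support for the trapping bias is slight and comes from melanogaster. We will check it in each species by comparing RacN17 with ablation.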